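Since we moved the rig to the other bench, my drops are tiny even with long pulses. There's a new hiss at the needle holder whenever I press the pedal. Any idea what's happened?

You almost certainly have an air leak at the holder, so the pulse escapes before it reaches the needle. The move probably loosened the cap or tubing connection, or unseated the small rubber gasket.

With the pressure off, remove the needle and check the gasket for splits or broken glass. Replace it if damaged, seat a fresh needle of the correct diameter through it and tighten the cap finger tight. Reseat the tubing too, trimming the end if it's stretched.

If it still hisses, dab soapy water on the joints and press the pedal, pointing the needle away from everyone, since loose ones can shoot out. Bubbles will mark the leak, and a cracked holder needs replacing. Once it's sealed, return to your old pulse length and recalibrate in oil.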